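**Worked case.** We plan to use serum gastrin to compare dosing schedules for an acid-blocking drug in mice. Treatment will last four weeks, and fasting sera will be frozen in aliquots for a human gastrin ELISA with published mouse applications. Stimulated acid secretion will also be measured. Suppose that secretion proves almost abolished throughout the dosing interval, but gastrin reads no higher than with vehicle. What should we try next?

An inadequate dose would be most people's first thought, but the loss of acid secretion excludes it.

That directs attention to the use of a single binding reagent outside the setting it was made for. Such reagents recognise local structures, so related molecules can be plentiful and yield little signal. Antithrombin, for example, binds only some of the cell-surface sugar motifs bearing a certain sulfate, and cells that no longer bind it may retain most of that modification.

Here the unseen material may be mouse gastrin. Taking the readings at face value would mean rejecting effective schedules or needlessly raising doses.

The next experiment should test the assay. A human ELISA can miss established mouse hypergastrinaemia even with citations behind it, though the evidence is limited to one kit and the cause is undetermined. Run about four sera from mice independently known to have high gastrin, such as acid-deficient mutants, beside four matched normals. Include spikes and dilutions, but don't rely on them alone, because the spike is human and a cross-reacting substance can dilute linearly. If the control groups fail to separate as expected, remeasure unthawed aliquots with a mouse-validated radioimmunoassay.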